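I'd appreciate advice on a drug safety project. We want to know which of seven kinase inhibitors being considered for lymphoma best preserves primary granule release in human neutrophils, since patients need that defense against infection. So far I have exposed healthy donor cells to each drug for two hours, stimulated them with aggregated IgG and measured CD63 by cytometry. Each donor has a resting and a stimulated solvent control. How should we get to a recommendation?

A CD63 signal builds up as internal membranes bearing the protein fuse with the cell surface. Only some belong to primary granules. Cells may thus keep around half their stimulated staining while secreting no myeloperoxidase (MPO) above background, and a drug that looks fairly sparing could have abolished release. Because the discrepancy depends on the pathway hit, your recommendation needs to rest on secreted cargo.

The opposite error is possible too. Kinase disruption can lower CD63 before stimulation, making responsive cells look impaired against a solvent baseline. I would proceed this way.

1. Establish the MPO response to your IgG in a preliminary run. It may be as little as twice background, so plan replication around its variability.
2. Split every drug and solvent condition into stimulated and unstimulated wells, with identical cell numbers and incubation times.
3. Finish by chilling and pelleting the cells. Keep the supernatants, with protease inhibitors added, at −80°C.
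4. Quantify MPO by ELISA. Begin around 1:30 to 1:50 and confirm that readings lie within the standards.
5. Label unpermeabilized cells with a viability dye, a neutrophil marker and anti-CD63. Collect intensity and positive fraction. Remove cytotoxic conditions from the ranking, because leaked MPO could pass for preserved function.
6. Within each donor's experiment, let Δ be stimulated minus unstimulated for the same treatment. Calculate percent inhibition as 100 × (1 − Δdrug / Δsolvent), separately for each assay.
7. Average at least three independent donor experiments and favor the lowest MPO inhibition. Drugs separated only by noise share a rank.

Include CD63 inhibition, resting CD63 relative to solvent and each drug's fold rise in your report. Investigate altered baselines by staining permeabilized cells for total CD63. Resolve conflicts in favor of cargo, ideally adding elastase, and examine uptake if your aggregates are particulate.

These cautions rest on limited work in mouse knockout cells. Two hours of drug may have smaller baseline effects, and your paired data will reveal whether CD63 tracks cargo well enough to use alone with these drugs and this stimulus.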